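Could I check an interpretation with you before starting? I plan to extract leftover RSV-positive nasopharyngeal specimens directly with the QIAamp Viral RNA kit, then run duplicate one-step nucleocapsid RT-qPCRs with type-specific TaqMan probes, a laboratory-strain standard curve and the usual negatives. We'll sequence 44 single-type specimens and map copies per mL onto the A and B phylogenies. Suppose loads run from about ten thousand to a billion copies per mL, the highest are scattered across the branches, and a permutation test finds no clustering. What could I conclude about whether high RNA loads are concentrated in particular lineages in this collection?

The first thing I would consider is whether the assay could hide a lineage with high loads. A primer or probe mismatch shared by one clade would make its members read low against a laboratory-strain standard. To erase a marked pattern across your five-log range, though, it would need to cost roughly tenfold or more, and happen to affect the very lineage with the higher loads. Nucleocapsid is well conserved within each type, and most single mismatches cost less than that, so this is unlikely. If your sequences cover the target, you can check it directly. A uniform calibration error would leave the ranking within each type unchanged.

The other consideration is that each specimen is a snapshot. Time since onset, age and swab quality can move the reading by orders of magnitude, and 44 specimens divided between two trees leave few per lineage. That could readily obscure a difference of a few fold, or a larger one in a rare clade. It is much less likely to conceal a well-sampled lineage that holds most of the highest values. Sequencing also tends to favour stronger specimens, but a range reaching down to ten thousand copies per mL leaves you plenty of contrast.

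Your straightforward reading therefore holds. You could say that, among these 44 specimens, high RSV RNA loads occurred across the A and B phylogenies, with no evidence that they were concentrated in particular lineages. Use log loads and permute within each type, so that any offset between the two assays cannot masquerade as clustering. Keep the statement about RNA load at sampling in this collection, since it does not exclude modest lineage effects or establish that the lineages replicate equally well.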